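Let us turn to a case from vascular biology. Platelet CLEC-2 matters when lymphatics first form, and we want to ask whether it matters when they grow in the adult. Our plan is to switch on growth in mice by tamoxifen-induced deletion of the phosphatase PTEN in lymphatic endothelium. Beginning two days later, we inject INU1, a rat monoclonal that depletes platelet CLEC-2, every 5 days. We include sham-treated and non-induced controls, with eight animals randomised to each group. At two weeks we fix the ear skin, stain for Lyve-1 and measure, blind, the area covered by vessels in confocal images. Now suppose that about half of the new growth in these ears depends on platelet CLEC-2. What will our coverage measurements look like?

My first thought is that INU1 removes platelets as well as their receptor. The first injection causes a sharp fall in the count, followed over a few days by recovery with platelets that lack CLEC-2. Could repeated doses keep the count low throughout? That would need each dose to find plenty of receptor, but while depletion is maintained there is little to bind, so I expect later dips to be much smaller. To distort the answer substantially, the early dip would have to remove some other platelet function that drives a large share of two weeks' growth. That seems unlikely, although counts and surface CLEC-2 measured around a later dose would be a useful check.

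I also wonder about the two-day head start. Growth completed before the first injection cannot be prevented. But recombination, decay of existing PTEN protein and entry into proliferation all take time, so I expect only a small part of the expansion to happen then. The antibody covers roughly twelve of the fourteen days.

Finally, I need to remember that coverage includes the network that was already there. Halving new growth will therefore not halve the measured area. Vessel overlap could compress the difference further if the ears approached full coverage, but while clear spaces remain between vessels, area should follow expansion reasonably well. The non-induced group supplies the baseline I need.

I therefore expect the lowest coverage in non-induced ears, the highest in induced, sham-treated ears, and an intermediate value in induced, INU1-treated ears, roughly halfway between or slightly above. As a purely illustrative example, if coverage rose from 20% to 40% with induction, INU1 would give about 30%. With a strong induction, the design should reveal this partial reduction, which I would express as a fraction of the increase above baseline.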